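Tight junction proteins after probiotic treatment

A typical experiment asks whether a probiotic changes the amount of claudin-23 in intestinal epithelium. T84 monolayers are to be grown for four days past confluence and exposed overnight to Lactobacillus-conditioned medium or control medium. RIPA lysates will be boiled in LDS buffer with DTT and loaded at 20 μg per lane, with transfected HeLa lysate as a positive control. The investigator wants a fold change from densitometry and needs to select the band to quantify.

The positive control is a poor guide to that choice. It runs at the predicted 32 kDa, but endogenous claudin-23 in boiled, reduced T84 samples runs at about 130 kDa. Why they differ is not known. Trimming the membrane to match the control, or ignoring the upper band as background, can make an expressed protein seem absent.

Use gel and transfer conditions that cover about 15 to 250 kDa, leave the membrane intact, and image each lane from top to bottom. Because the high position comes from one antibody and protocol, identify the band with your own reagents. Prepare two separate shRNA knockdowns and a non-silencing control at equal maturity, since claudin-23 rises with differentiation. Boil half of each lysate, hold the other half at 37 °C, and blot them side by side. A band that is high only after boiling suggests aggregation, in which case stop boiling. If nothing declines, check the knockdown by qPCR.

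Calculate the probiotic's effect from the band that declines with both shRNAs, and state its apparent mass and how the samples were prepared.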